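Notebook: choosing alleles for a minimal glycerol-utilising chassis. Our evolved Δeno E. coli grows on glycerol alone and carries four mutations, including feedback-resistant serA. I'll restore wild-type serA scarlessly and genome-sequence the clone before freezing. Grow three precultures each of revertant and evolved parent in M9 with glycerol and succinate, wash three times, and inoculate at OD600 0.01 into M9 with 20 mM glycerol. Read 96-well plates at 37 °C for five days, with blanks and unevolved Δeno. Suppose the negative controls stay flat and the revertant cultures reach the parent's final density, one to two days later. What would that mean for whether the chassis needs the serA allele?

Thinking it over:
Reaching the same density would tempt me to call the serA allele helpful but dispensable. Without enolase, though, glycerol carbon presumably reaches pyruvate through serine, and wild-type SerA is inhibited by the very intermediate that route must supply. I need to ask what else could produce late growth.

Succinate carryover cannot plausibly give full density after three washes and inoculation at 0.01. Contamination is unlikely across all three cultures with flat blanks and flat unevolved Δeno. Evaporation over five days could distort readings, but it would affect those controls too, and would hardly mimic a complete growth curve.

The harder question is whether the cells at the end still have the genotype I froze. My revertant retains three adaptive mutations and may be just one step from growth, with many changes in SerA's regulatory domain able to weaken inhibition. Unevolved Δeno may need several steps, so its flat line does not control for this, and sequencing before freezing cannot see later selection. Each well receives roughly a million cells, putting a single mutant about twenty doublings behind the parent. That is two days at a doubling time near two and a half hours. Slower growth would require more founders, but the precultures could enrich them, since they already contain glycerol. Similar delays across replicates would favour physiological adjustment without proving it, and final density would look the same either way.

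I would therefore read this result as leaving the requirement unresolved, with renewed evolution a serious risk, and keep the allele in the design meanwhile. To decide, I'll reisolate cells from each grown revertant culture, pass them through the same succinate-containing preculture and repeat the glycerol curve beside the frozen clone. I'll also genome-sequence those endpoint populations. A vanished delay with new mutations would mean the three remaining alleles had not been shown to suffice. Only a recurring delay with an unchanged genome would convince me that the chassis can manage without feedback-resistant serA.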